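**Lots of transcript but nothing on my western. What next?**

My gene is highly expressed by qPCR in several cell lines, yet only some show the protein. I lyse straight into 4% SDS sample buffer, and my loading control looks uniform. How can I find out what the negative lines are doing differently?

**Best answer:** People usually reach for a proteasome inhibitor, but that assumes SDS extracted everything. Incomplete recovery can make low expression look absent, even with uniform loading. First lyse matched pellets, including a positive line, in your buffer with and without 300 mM NaCl. Process them identically and blot equal cell equivalents side by side. If salt reproducibly brings up a band, confirm it by knockdown and use that buffer for all subsequent synthesis or degradation experiments. The evidence covers only RGC-32 and is qualitative, so let this comparison decide for your protein.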